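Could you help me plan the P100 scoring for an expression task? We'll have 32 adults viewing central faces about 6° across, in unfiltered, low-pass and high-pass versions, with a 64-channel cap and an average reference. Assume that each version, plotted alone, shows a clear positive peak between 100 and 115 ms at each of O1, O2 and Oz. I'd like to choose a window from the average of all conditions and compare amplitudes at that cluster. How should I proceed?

Your usual cluster will do the job. Trouble arises when small, central high-pass faces give a negative peak at O1, O2 and Oz in the P100 window, as they can in average-referenced adult recordings. An all-condition average can then disguise the reversal, and a script can report a maximum that isn't a P100. That situation calls for measuring everything at PO7 and PO8.

In the case you describe, every version is positive at every occipital site, at about the same time. There are no opposite polarities to cancel, so the combined waveform is a sound guide.

1. Clean, reference and baseline-correct the recordings identically for all three versions, then form each participant's condition averages.
2. Save the separate condition plots at O1, O2, Oz, PO7 and PO8, running through the N170. Results differ between labs, so these plots are your check that the final sample has the pattern you describe.
3. Average O1, O2 and Oz into one cluster, and collapse across conditions to locate the positive peak preceding the N170.
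4. Set a single search window. The usual starting range of 60 to 140 ms comfortably contains peaks at 100 to 115 ms.
5. Find the positive peak for each participant and version, and record its amplitude and latency.
6. Look at any value that lands on a boundary. If a real peak reaches the edge, widen the window for all three versions and extract again.
7. Compare the versions with two-sided tests. The high-pass P100 is smaller in some labs and larger in others, and its timing has no agreed order either.

Go ahead with O1, O2 and Oz, using the collapsed waveform to guide your common window.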